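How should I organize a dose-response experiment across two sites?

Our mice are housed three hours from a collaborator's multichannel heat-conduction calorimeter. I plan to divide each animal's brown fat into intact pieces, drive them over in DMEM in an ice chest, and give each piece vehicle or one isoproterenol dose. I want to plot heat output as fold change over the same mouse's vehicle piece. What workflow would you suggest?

Every point on your curve is divided by a vehicle reading from tissue that has spent hours on ice. Chilling depresses basal heat in brown fat while largely sparing stimulated output, so a true doubling can look more like a tripling. Pairing within a mouse will not cancel that error. Neither will brief rewarming or switching to the mitochondrial buffer BIOPS, in which iced tissue can lose about half its baseline.

Use a portable incubator instead. In warm nutrient medium, these explants keep roughly their fresh basal output for up to six hours.

1. Bring high-glucose DMEM containing HEPES, stabilized glutamine and 1% bovine serum albumin to 37 °C before you begin.
2. Cut pieces of roughly 4–22 mg and submerge each right away. Spread the doses evenly across cutting order.
3. Travel at 37 °C with a temperature logger. Count dissection, driving and weighing toward the six hours. Do not settle for ambient temperature, which has not been validated.
4. On arrival, weigh the pieces and transfer them to assay DMEM at a fixed combined volume, so that they have similar oxygen supplies. For a 200 µL fill, use 200 µL minus 1 µL per mg of tissue.
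5. Add drug or vehicle immediately before closing the vessels, and give them around 45 minutes to equilibrate.
6. Subtract the signal from vessels containing only medium. Calculate heat per gram over an identical interval, before the cumulative traces flatten, and report absolute values beside the fold changes.

Support for warm holding is modest, and a road trip adds conditions of its own. If possible, have comparable mice dissected at the destination just before loading. Divide transported basal heat per gram by the fresh value and inspect the confidence interval. A narrow interval around one is good evidence that the baseline survived the journey, which even an impressive dose-response curve cannot tell you.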